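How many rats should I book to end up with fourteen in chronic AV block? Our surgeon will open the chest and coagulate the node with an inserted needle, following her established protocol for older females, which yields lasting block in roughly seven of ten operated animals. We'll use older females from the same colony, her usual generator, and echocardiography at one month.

That depends on whether her yield applies to you. An electrode heated inside tissue can seize to it and rip it on the way out. In young male rats this can cause enough fatal cardiac bleeding to wreck such an estimate, and for them I'd suggest a smooth 0.8 mm tip on the surface between the fat pad and aorta.

Older females, though, are animals in which needles are known to work, and you are keeping the surgeon, colony and equipment unchanged. Results vary between labs, so her records are the right place to check the figure. Keep her method. Fourteen divided by 0.7 gives twenty rats on average, so book about twenty-four if fourteen is a firm minimum.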